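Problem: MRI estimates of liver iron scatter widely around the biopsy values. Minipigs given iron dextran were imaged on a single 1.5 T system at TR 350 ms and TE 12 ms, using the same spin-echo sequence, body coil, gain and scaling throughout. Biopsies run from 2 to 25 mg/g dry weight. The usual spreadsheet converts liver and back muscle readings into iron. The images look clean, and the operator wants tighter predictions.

Likely cause: The spreadsheet probably divides liver by muscle. An unchanging setup leaves almost no scaling variation to remove, while every wobble in the muscle reading enters the answer. Short TR and iron below roughly 34 mg/g make this most noticeable. Even at TR 1200 ms, the ratio offers only a small advantage.

Fix: Recalibrate without the denominator. Average a patch of homogeneous liver about 10 × 10 mm on a central slice, avoiding vessels and artifacts. Regress ln(biopsy iron) on that untransformed mean, S, to get intercept a and slope b. Estimated iron is then exp(a + b × S). If pigs were rescanned, include a random animal effect and signal-dependent residual variance.

Confirmation: Support for this remedy is limited, so test both versions on pigs excluded from fitting and compare their percentage errors. Restore the muscle term only if it reduces them.

Caution: The new equation holds only for this scanner, coil, gain and scaling. If phantom readings shift, use a reference or relaxometry.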